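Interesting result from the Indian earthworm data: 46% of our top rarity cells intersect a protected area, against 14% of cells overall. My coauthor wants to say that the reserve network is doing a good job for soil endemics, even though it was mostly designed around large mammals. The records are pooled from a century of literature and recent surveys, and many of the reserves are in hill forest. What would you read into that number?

I'd read it as showing that known rarity hotspots overlap reserves about three times as often as cells generally, which falls short of showing good protection. Collectors favour reserves and hill forest, and heavily sampled cells accumulate apparently rare species. Wet hills also hold real endemics and attract reserves because they are hard to farm. That would be useful incidental coverage, whereas the sampling effect would be an artefact.

First recalculate the 14% using only cells with earthworm records. Then compare your top cells with about 1,000 random sets matched on collecting effort, elevation, forest cover and region. If matching on effort alone removes the gap, you can't separate it from collecting bias. If habitat removes it, reserves are simply in the right kind of country.

If many species have only one or two localities, inverse range weights can turn collecting sites into hotspots. See whether the 46% holds using 1/(range area + c), with c at 5,000, 15,000, 30,000 and 60,000 km². Earthworm ranges can be truly tiny, so prefer the smallest c that fades isolated specks while keeping well documented centres.

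Intersecting is also generous, so repeat with the proportion of each cell protected. Try recent, well located records alone too, since old ones may predate both the reserve and local forest loss.

For now I'd write, "Cells with high recorded earthworm rarity disproportionately overlap protected areas, although this may partly reflect survey effort and shared concentration in hill forest." I'd add that 54% touch no reserve at all, which may be your more useful finding.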